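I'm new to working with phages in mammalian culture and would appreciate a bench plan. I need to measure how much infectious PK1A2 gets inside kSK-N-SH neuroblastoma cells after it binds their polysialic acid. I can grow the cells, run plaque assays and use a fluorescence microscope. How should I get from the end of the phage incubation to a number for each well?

Your result depends most on removing the phage that is still outside. The usual cold acid wash leaves PK1A2 attached to these cells, where it can be counted as internalized, and also alters their morphology. Don't count on proteases to kill it: trypsin, subtilisin and proteinase K inactivate the free phage incompletely, about a thousandfold at best, or not at all.

Use soluble polysialic acid to compete for the phage, following this whole sequence. It removes all visible surface phage without apparent changes in cell shape. Its warmth, medium and repeated washes may all contribute, so keep them.

1. Remove the inoculum and wash twice with culture medium.
2. Add medium containing 1 mg/mL polysialic acid for five minutes at 37 °C in 5% CO₂. Do this three times in all.
3. Wash five times with PBS.
4. Trypsinize briefly, spin at 400 × g for four minutes, and wash twice with PBS.
5. Divide the cells equally. Lyse one portion in a buffer that preserves phage infectivity, and keep the other intact in the same volume.
6. Titer both and calculate plaque-forming units (PFU): internalized PFU = lysed PFU − unlysed PFU.

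Before the main experiment, validate removal under the microscope. Load cells with fluorescent phage at 4 °C, which permits binding but inhibits entry. Compare unstripped wells, fully stripped wells, and wells taken through the same steps without polysialic acid. The full treatment should bring surface signal to background. Watch for new vesicles, since uptake starts within 15 minutes at 37 °C and some phage may enter during stripping. If the version without competitor clears the surface and no new vesicles appear, warmth and washing are sufficient.

In actual uptake samples, phage-containing vesicles should remain visible after stripping. Confirm that the unlysed titer is a small fraction of the lysed titer, then scale the difference to the whole well and report that number.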